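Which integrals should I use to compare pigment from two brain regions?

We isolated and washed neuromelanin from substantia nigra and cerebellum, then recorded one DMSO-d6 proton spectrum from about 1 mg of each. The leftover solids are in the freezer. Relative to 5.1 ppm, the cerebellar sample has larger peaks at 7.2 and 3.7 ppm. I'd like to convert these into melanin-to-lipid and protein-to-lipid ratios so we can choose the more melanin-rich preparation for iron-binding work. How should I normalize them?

No normalization will give melanin content, because the melanic part has too few protons to show up usefully. You can compare lipids, but first establish which peaks belong to the pigment. With only around 5% dissolving, loosely attached traces loom large in first extracts and never appear in a blank. Your difference could simply reflect carryover.

Those frozen solids are the key, so treat each as follows.

1. Add 0.7 mL of fresh DMSO-d6 and stir very slowly for 48 hours. There is no need to sonicate. Centrifuge, draw off only clear liquid, and keep the solid.

2. Use WATERGATE and 1.5 Hz line broadening. Try 8,000 scans at 400 MHz, adjusting for adequate signal at 5.1 ppm.

3. Continue until each pellet has given three or four extracts, all recorded alike. Expect both of your proposed markers to wash out, along with 4.6 and 5.5 ppm. Dolichol should remain at 1.6, 2.0 and 5.1 ppm.

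4. Run DOSY with water suppression, starting from a 200 ms diffusion time and 32 strengths of 2 ms gradients. Question whatever outpaces the 5.1 ppm signal. Contaminants can also turn up at 6.5, 8.2 and 8.5 ppm.

5. Verify dolichol through the 5.1 to 2.0 ppm COSY correlation and the HSQC correlation from 5.1 ppm to carbon near 125 ppm. The 0.85 and 1.2 ppm peaks represent separate, saturated chains.

Only then should you compare integrals that pass these checks, such as saturated chains relative to dolichol. That ratio describes the soluble fraction, and persistence does not prove covalent attachment.

If you have enough solid, examine it by high-resolution magic-angle spinning NMR. It appears to hold more dolichol and less saturated lipid than the extract, although that observation and the 5% figure come from one region and need checking in yours. Rank your preparations for iron binding with an independent melanin assay.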